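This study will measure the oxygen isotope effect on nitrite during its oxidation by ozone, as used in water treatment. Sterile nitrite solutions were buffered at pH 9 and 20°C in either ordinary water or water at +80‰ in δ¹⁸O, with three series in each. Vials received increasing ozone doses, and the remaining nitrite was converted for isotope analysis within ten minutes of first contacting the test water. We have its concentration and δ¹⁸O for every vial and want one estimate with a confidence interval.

Most analysts would start with one Rayleigh fit across both waters, and that is what we will do.

For each vial, we will calculate f, the fraction of nitrite remaining, corrected for dilution by the dose. We will then fit δ¹⁸O ≈ δinitial − ε ln f with a common ε, allowing either sign and treating positive values as normal. After inspecting the residuals, we will report a 95% confidence interval that reflects variation among the six series.

A different plan would be needed if nitrite traded oxygen rapidly with water, as it can in dense cultures. Imperfectly modelled exchange can make the apparent effect depend on the water's enrichment, and combining two extreme waters would conceal that bias. Several enrichments would then have to be analysed individually.

Our vials contain no cells, and contact lasted ten minutes in alkaline solution. Uncatalysed exchange takes days or longer even near neutral pH, and it slows further as pH rises. It cannot appreciably affect these samples, so both waters belong in the same regression.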